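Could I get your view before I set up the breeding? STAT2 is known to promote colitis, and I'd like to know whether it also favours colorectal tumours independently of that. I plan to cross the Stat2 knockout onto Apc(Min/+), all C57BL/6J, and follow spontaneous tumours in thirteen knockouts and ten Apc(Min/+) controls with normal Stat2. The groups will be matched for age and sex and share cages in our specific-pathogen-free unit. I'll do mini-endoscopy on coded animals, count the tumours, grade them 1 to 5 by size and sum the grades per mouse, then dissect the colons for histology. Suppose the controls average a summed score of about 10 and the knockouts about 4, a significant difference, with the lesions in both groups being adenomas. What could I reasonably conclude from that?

I first ask whether the scoring suits these mice. Endoscopic grading was developed largely for chemically induced tumours in the distal colon, and it relies on lesions being within reach and protruding into the lumen. Min mice develop most of their tumours in the small intestine, but their colonic adenomas are typically distal and polypoid, so they are readily scored. A control score of 10 implies several visible lesions. To erase a fall to 4, the knockouts would need much of their burden hidden proximally, which is unlikely and would be evident at dissection.

Could unrecognised colitis explain the difference? It would have to be substantial enough in controls to more than double their score. Min adenomas arise through loss of the remaining Apc allele without needing colitis, and these mice do not ordinarily develop it in clean housing. Shared cages also limit microbial differences. Endoscopy and histology of the mucosa between tumours should reveal inflammation on that scale, so I consider this an unlikely explanation.

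I would go ahead with the breeding. With that result and uninflamed surrounding mucosa, I would conclude that STAT2 favours Apc-driven colonic adenoma burden independently of overt colitis. I would report number and size separately, since the sum combines them, and count small-intestinal tumours before extending the claim to the whole gut. The result would not establish an effect on invasive cancer, or show whether STAT2 acts in epithelial cells or through local immune signalling.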